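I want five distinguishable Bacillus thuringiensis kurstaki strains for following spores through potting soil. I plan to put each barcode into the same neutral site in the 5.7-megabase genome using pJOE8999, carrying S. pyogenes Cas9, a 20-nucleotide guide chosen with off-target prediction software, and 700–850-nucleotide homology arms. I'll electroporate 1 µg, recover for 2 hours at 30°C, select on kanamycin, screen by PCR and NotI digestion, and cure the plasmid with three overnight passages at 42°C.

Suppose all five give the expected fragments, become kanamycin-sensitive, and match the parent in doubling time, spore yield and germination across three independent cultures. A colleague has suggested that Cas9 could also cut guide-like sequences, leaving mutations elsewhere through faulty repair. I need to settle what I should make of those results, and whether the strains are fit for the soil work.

Your colleague's mechanism needs both a second cut and a cell that survives it with a mutation. At about 35% GC, your genome has roughly 350,000 NGG sites across both strands. The chance of a particular 12-base seed matching is about one in 17 million, giving roughly 0.02 chance matches, or somewhat more for an AT-rich guide. Cas9 tolerates some mismatches, but efficient cutting generally needs much of the remaining guide to pair too, and your software screens for those sites.

Repair makes the risk smaller still. Growing Bacillus cells do little end joining, so a break is usually either repaired accurately from a sister chromosome or lethal, and your homology arms rescue only the intended site. By comparison, spontaneous mutation at roughly 0.001 to 0.003 changes per genome per generation, over perhaps 100 generations of construction, gives 0.1 to 0.3 changes per strain. An unexpected mutation would more probably come from ordinary culturing than from Cas9.

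The 42°C passages deserve more thought. Over roughly 20 to 30 generations, they can also remove native kurstaki plasmids, including those carrying cry genes, and your growth and spore assays could miss that. This is more plausible than off-target editing and would matter greatly for insecticidal activity. To distort spore tracking, however, it would have to change persistence or recovery appreciably. Those depend mainly on chromosomally encoded spore structures, and your matching yields and germination argue against a large defect.

I would read the results as five correctly tagged, cured strains with no meaningful defect in the traits measured, and go ahead with the soil work. They don't prove identical genomes, but off-target cutting gives you no good reason to rebuild or delay. Look for crystals by phase contrast in your next spore preparation, and add cry PCR if you intend to claim equivalence to the parent beyond spore tracking.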